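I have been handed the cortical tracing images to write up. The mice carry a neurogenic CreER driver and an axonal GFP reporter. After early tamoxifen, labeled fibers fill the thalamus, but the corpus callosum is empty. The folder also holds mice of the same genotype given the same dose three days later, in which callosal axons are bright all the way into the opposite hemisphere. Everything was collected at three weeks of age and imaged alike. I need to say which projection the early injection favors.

An axon shows up only if its neuron both recombined and expresses the reporter detectably. An empty tract would therefore mislead me if this reporter were weak in callosal neurons, and it would mislead me in every mouse. If that were an open question, I would need a positive control and a second reporter.

But the later injection already shows this reporter filling callosal axons at the same age and settings. I can read the images as usual, without another cross. I will write that early induction favors corticothalamic over callosal neurons.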